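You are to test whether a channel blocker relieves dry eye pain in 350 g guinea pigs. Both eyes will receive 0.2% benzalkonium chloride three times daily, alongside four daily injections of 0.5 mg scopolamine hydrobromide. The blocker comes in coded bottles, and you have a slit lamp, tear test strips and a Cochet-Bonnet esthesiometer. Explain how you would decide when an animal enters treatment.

Model answer: The pain readout requires a working sensory surface, and the induction damages that surface. Wherever this is so, a weak response is ambiguous. It may mean little pain, or tissue temporarily too injured to respond. Visible disease therefore doesn't establish that an animal is ready.

Under this regimen, eyes look badly affected around day 10, with edema, epithelial defects and sometimes ulcers, yet hardly react to the filament. Acute injury is the probable reason. Enrolling on appearance would select animals with no hypersensitivity to relieve. Rejecting them as permanently denervated would also be wrong, since they become hypersensitive by day 21 while exposure continues.

I would record sensitivity before induction, keep saline controls, and set humane endpoints with a veterinarian. I would make no entry decision until day 21. Then, after counting spontaneous blinks, I would start the filament at 60 mm and shorten it in 5 mm steps until two of three touches produced a blink.

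Entry would require largely resolved edema and ulcers, persistent staining and low tear output, and a response at longer lengths than in controls. An animal falling short would have a welfare review and a later retest. The rest would be randomized and treated on days 22–35, with both inducing agents maintained.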